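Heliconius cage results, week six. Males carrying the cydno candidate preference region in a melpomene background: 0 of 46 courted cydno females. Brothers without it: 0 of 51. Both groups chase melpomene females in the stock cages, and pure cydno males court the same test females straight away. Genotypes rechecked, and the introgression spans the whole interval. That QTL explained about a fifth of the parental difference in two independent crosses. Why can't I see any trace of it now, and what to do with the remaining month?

Most likely you are seeing a floor effect. The QTL was mapped in hybrids carrying other cydno alleles, whereas a melpomene male shifted a fifth of the way may still never court a cydno female. The region might also need those other alleles to act. Two zeros can't separate either explanation from no effect, so I would stop this assay.

- Spend the first few days finding a stimulus that the control brothers court some of the time. Try F1 females if you have them, or wing and paper models of intermediate colour, which also remove cydno odour.
- Use the next three weeks to offer that stimulus alongside a melpomene equivalent. Mark the males, score blind and aim for at least three 15 minute trials each, swapping sides.
- Record approaches, hovering and time spent with each, since carriers may show up through reduced interest in red. Rescore any existing videos the same way.
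- Compare genotypes in a binomial mixed model with male as a random effect, and report the confidence interval against the expected effect.

If controls give intermediate scores and carriers still match them, background dependence becomes more likely. That needs the region segregating in a hybrid background, which will take more than your month, so start crosses now only if someone can finish them, and keep tissue from every male.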